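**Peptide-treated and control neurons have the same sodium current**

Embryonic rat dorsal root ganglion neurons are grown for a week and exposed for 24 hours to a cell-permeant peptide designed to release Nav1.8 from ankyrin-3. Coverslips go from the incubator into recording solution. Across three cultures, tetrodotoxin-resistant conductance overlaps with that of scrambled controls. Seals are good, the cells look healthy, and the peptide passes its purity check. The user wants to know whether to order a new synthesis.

**Likely cause:** The neurons were never sensitized. Even a working peptide leaves resting conductance essentially unchanged. Its effect emerges after injury or cAMP stimulation, probably because ankyrin shields newly inserted channels from endocytosis. Neither fresh peptide nor more resting cells is likely to help.

**Remedy**

1. Pilot the stimulus on scramble controls without tetrodotoxin. Look for total sodium conductance to roughly double. The resistant component rises less, perhaps 20–50%.
2. Find a peptide concentration that stimulated cells tolerate.
3. Allocate most coverslips to stimulated peptide and stimulated scramble, keeping smaller resting groups of each.
4. Estimate cells per main group as 16 × (SD/difference)². When SD equals the difference sought, 16 cells give about 80% power for one comparison. Decide now on the smallest effect that matters.
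5. Apply the peptides 24 hours before recording.
6. **Immediately before recording, incubate each coverslip assigned to stimulation in 250 µM 8-Br-cAMP for 30 minutes at 37°C.** Stagger the starts and use short, matched recording windows, because the effect may wear off.
7. Patch neurons under 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, alternating with same-day controls.
8. Compensate series resistance by 60–80%. From −70 mV, deliver 100 ms steps from −60 to +60 mV in 10 mV increments.
9. Compute Gmax = Imax/(Vtest − Vrev), using peak current density, its test voltage, and the sodium reversal potential of your solutions.

**Interpretation:** If stimulation did not raise control conductance, a negative result says nothing about the peptide. Otherwise, accept activity when the culture-adjusted confidence interval shows a reduction against stimulated scramble. Reject the batch if the interval excludes your minimum effect, and repeat if it is inconclusive. A drop at rest calls for checking toxicity or direct block.

These expectations have a slim evidence base, so set thresholds from your own controls.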